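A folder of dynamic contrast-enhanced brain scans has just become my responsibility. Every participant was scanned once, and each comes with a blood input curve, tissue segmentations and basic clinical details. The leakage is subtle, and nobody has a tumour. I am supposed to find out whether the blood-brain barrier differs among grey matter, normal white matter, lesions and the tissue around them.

What would a steeper Patlak slope actually tell me? It estimates PS, permeability multiplied by vessel surface area, so richly supplied grey matter could exceed white matter with an identical barrier. My central task is therefore to show the comparison both before and after accounting for plasma volume, vp.

First I clean the lesion masks, discarding voxels with cerebrospinal fluid probability above 0.05 or T1 above 4000 ms. Next I average the concentration curves within each person's regions and take slope and intercept as PS and vp.

Then I summarise both by region. There is no agreement across labs on whether lesions and rims have raised or reduced vp, so my own data must decide. A scatterplot of PS against vp will show whether the regions overlap and share a linear trend.

The main analysis is `mmrm(PS ~ region + us(region | id), data = d)`, followed by the same call with `+ vp`. I report the two sets of contrasts and confidence intervals side by side, together with the vp values and effect.

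Four checks follow. I split vp into a personal mean and regional departures from it. I add age, sex and vascular risk factors. I calculate depth from voxel distances as d_cortex / (d_cortex + d_ventricle), cut normal white matter into three equal-volume bands, and match lesions by depth, since both parameters can climb towards the ventricles. Finally, I try the extended Tofts model in case some coupling comes from the fit.

My conclusions need care because volume is not surface. Where lesion vessels are fewer and wider, each unit of wall encloses more plasma, and adjustment may remove a real permeability difference. A lost contrast cannot establish an intact barrier, and a retained one is only suggestive. Permeability itself requires dividing PS by a separate surface estimate, perhaps from vessel architecture imaging.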